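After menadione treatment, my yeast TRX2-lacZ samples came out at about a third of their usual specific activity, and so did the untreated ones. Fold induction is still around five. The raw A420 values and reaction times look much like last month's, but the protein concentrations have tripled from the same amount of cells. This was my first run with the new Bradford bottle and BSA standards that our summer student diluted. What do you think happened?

Most likely the new BSA standards contain about a third of the protein their labels say. Weak standards make every unknown read high, and dividing unchanged activity by three times the protein gives exactly your result. The steady A420 values and fivefold induction suggest that the yeast and the enzyme assay are fine.

These are the possibilities, in order:

1. The standards were overdiluted, perhaps because the stock concentration was misread or the stock was not fully dissolved. Make a fresh series yourself, ideally from a commercial 2 mg/mL ampoule.
2. The calculation changed. Check that the concentrations, units, sample volumes and dilution factors in the spreadsheet match what was pipetted.
3. The new reagent is a different formulation or was prepared incorrectly, for example a concentrate used as if it were ready to use. This is less likely because standards run alongside the samples cancel most reagent differences, but it matters if an old curve was reused. Check the label, mix the bottle and let it reach room temperature.

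The quickest check is to compare the raw A595 readings with last month's. If the extracts read about the same but the standard curve is a third as steep, it is the standards. If both are unchanged, it is the arithmetic. If both have moved, look at the reagent too.

To confirm, run the student's standards beside fresh ones, about 0.1 to 1 mg/mL, with a couple of your extracts and a lysis buffer blank. Include the old reagent if any remains. You can also check the BSA stock independently, since 1 mg/mL gives an A280 of about 0.66 in a 1 cm path.

You should not need to repeat the menadione experiment. Remeasure protein in the leftover extracts and recalculate, or, if they are gone, calibrate the student's standards against the fresh ones and correct the values. Warn anyone else who has used those tubes.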